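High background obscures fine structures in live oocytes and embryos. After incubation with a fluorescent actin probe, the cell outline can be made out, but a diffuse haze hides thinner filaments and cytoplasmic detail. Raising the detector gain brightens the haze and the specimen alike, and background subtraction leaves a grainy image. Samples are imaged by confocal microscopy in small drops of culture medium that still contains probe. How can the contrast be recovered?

The haze is most likely unbound probe in the drop and cytoplasm, so reduce that first. Gain amplifies signal and background together, and subtraction leaves the background's noise behind.

Rinse the cells through three drops of warm, probe-free medium and image within about 15 to 30 minutes. If the signal fades during long movies, keep a fifth to a tenth of the staining concentration in the drop. Should the cytoplasm stay hazy, try staining with two- to fourfold less probe for longer, which also lowers the risk of stabilizing actin.

To identify the source, compare a cell-free part of the drop with fresh medium, and image an unstained oocyte at the same settings. A bright drop indicates free probe, while a bright unstained cell indicates autofluorescence, which a far-red probe largely avoids. Medium without phenol red can also help.

Haze that worsens with depth suggests an optical problem. Use a No. 1.5 glass bottom, a water or silicone immersion objective with its collar adjusted, and a pinhole of one Airy unit. Keep the gain moderate, average two to four scans, and focus near the coverslip, letting the much brighter cortex saturate if you are not measuring it.

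If the signal itself is weak in mouse zygotes stained with SPY620-Actin, removing the zona with acid Tyrode's before staining can strengthen it. Contrast may not improve as well, so compare with intact siblings at unsaturated settings. If fine filaments remain invisible, express a low level of EGFP-UtrCH from injected mRNA, or use phalloidin on fixed cells when dynamics are not needed.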